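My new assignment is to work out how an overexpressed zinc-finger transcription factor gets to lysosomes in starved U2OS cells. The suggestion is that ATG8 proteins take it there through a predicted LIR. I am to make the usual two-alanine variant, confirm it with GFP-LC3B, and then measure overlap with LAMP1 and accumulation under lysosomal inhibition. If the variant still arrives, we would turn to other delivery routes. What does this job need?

The last inference is the one I have to protect. Arrival at lysosomes points to another route only if the variant has stopped engaging ATG8 proteins generally, and LC3B is just one of six. I know that double-alanine LMX1B, overexpressed in human cells, pulls down less with LC3B and GABARAP-L2 while holding on to the other four. If my factor shares that behavior, I could abandon the right pathway on the strength of a convincing blot.

First, then, I need two mutants. Taking the aromatic residue as position 0, I will put alanines at 0 and +3 in one and cut out −1 through +8 in the other. That cut markedly reduces LMX1B's binding to the entire family, which makes it worth building here.

Second, I need seven baits: GFP by itself and GFP fusions of the three LC3s and three GABARAPs. Each gets paired with wild type and both mutants, under the starvation conditions I will use for imaging.

Third, I will load 5% inputs next to the pull-downs and probe for p62 to confirm that the baits work. I will divide each bound signal by its input and by the bait recovered, so that poor expression cannot pass for poor binding. Then I will repeat everything on fresh transfections.

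Fourth, I will go through the paralogs that bind wild type one at a time. A mutant has to be far weaker with each of them. If both manage it, I prefer the alanines, which disturb less of the protein.

Fifth, if I end up with the deletion, I will check its level, its distribution in fed cells and its DNA binding. Failed delivery could reflect some other injury from losing ten residues, so even with clean controls I would describe it as support for ATG8 involvement.

I will order both constructs today and reserve the microscope when one passes. If both fail, my next job is finding another site.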